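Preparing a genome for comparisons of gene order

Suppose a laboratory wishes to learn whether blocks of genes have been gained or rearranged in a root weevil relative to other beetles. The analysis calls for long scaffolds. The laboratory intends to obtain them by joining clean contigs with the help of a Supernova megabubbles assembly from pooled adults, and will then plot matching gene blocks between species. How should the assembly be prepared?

A block that appears twice in a plot is evidence of a gain only if the assembly represents each locus once. Clean contigs do not ensure this. Scaffolding them with a highly redundant guide can falsely duplicate most BUSCO genes and inflate length and gene counts. The effect is established for SSPACE-LongRead with a pooled megabubbles guide in a single weevil species, so other projects must measure its extent for themselves.

The most important decision is the choice of reference. Sequence one individual, export the assembly in pseudohap2 style, and use one pseudo-haplotype directly. Megabubbles places alternative haplotypes in a common file. A lone pseudo-haplotype from the same individual's reads carries much less duplication and retains BUSCO completeness.

Next, look for haplotigs, the extra allelic copies that in some species leave roughly one BUSCO gene in ten duplicated even in a pseudo-haplotype. Score BUSCO duplication, locate regions at half the prevailing read depth, and see whether assembly length exceeds a k-mer genome size estimate from one individual. When the evidence indicates haplotigs, run Purge Haplotigs and reassess.

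Should longer scaffolds be required, treat every guide assembly as needing verification, including a pseudo-haplotype. Set aside scaffolds below 250 bp, then compare duplication and length among the inputs and output. The output is acceptable when duplication stays low and length matches the k-mer estimate. Both conditions matter, since additional scaffolding can reduce BUSCO duplication without eliminating surplus sequence.

An output that fails calls for a depth test, which distinguishes false copies from real ones but leaves their origin open. Map reads to an assembly in which each suspect gene occurs once, and take single-copy genes as the baseline. Retain duplicates whose genes reach about twice the baseline. If the suspect genes sit at the baseline, reject the scaffolded version and compare gene order using the checked pseudo-haplotype.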